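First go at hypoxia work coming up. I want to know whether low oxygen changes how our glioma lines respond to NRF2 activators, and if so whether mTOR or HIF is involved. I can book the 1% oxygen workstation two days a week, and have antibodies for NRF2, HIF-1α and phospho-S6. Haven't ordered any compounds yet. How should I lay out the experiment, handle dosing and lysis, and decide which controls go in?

I'd compare 21% and 1% oxygen with vehicle or activator first, adding mechanism once you see a difference.

1. Order sulforaphane (5 µM), CDDO-Im (50 nM) and Torin1 (250 nM), checking toxicity in normoxia.
2. Book consecutive days. Equilibrate subconfluent cells and dosing medium overnight, dose inside, and harvest at 4 hours for protein and 8 for NQO1 and GCLM qPCR. Run three independent repeats.
3. Lyse inside with SDS buffer containing protease and phosphatase inhibitors, because HIF-1α decays within minutes of reoxygenation.
4. Include matched DMSO, MG-132 (10 µM, 4 hours) to identify NRF2 near 100 kDa, and normoxic DMOG (1 mM) as your HIF control. Normalise blots to total protein, since hypoxia induces GAPDH.
5. Test involvement with Torin1, confirmed by phospho-S6 loss, and HIF-1α siRNA transfected 48 hours beforehand. Avoid substituting PP242, which may block NRF2 induction independently of mTOR. That is uncertain and may not apply to glioma, so check any inhibitor's effect with a second, chemically distinct one.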